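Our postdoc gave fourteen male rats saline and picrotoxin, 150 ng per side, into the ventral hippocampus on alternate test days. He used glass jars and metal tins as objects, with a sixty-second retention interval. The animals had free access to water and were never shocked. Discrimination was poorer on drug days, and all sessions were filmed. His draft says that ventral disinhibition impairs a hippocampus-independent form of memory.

Rewatch every session for wet dog shakes, facial twitching and convulsions, and compare sample exploration between days. Gentle conditions do not make this published dose clean. Most rats can show seizure signs, and sampling can drop, even at 100 ng. If poor discrimination accompanies either, the draft should claim only reduced novelty preference, with those explanations stated.

He should also delete "hippocampus-independent", because inactivating the dorsal hippocampus can impair recognition at sixty seconds. Not all labs find the same, so he should test dose tolerability and muscimol inactivation in our colony.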